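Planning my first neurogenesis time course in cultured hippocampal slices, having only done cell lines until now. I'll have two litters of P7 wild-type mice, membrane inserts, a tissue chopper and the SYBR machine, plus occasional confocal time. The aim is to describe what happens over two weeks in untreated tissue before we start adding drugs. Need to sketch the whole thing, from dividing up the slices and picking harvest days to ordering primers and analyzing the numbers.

1. Chop 350 micrometer slices, keeping about 12 per pup, four per insert.
2. Culture at 35°C on 1 ml Neurobasal-A with B27 and glutamine, since serum can suppress neurogenesis. Feed three times weekly.
3. Harvest on days 0 (freshly cut), 3, 7 and 14, expecting much of the decline by day 3. Use six pups across both litters, each contributing two slices for RNA and one for imaging per harvest, balancing septotemporal position.
4. Order validated, intron-spanning primers for Dcx, Hes5, Mki67, Eomes, Calb1 and Gfap, plus Hprt, Ppia and Tbp as candidate references. Skip Neurod1, which can stay flat in slices while neurogenesis collapses.
5. Reverse transcribe together, including no-RT controls. Analyze delta Ct by mixed model, with pup as the replicate.
6. Pulse separate slices with 10 micromolar EdU overnight on day 0 or 7, then count EdU/Prox1 double-positive cells a week later, because bulk RNA also reflects death and gliosis. Dcx understates the decline and needs rechecking against counts with each drug.

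Practice on one pup first, and expect injury to dominate week one.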